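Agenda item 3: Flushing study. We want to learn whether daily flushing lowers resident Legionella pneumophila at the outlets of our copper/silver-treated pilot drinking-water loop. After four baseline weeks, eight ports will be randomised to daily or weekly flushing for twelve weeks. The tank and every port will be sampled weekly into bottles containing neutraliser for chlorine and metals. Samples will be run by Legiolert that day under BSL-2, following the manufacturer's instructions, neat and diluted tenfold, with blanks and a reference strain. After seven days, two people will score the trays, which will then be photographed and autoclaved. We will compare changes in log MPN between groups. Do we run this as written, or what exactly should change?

Your two groups share a tank, a treatment history and a laboratory, so randomisation and the baseline weeks should handle most drift and fixed differences between ports. Four ports per arm will reveal only a fairly large effect, but that is tolerable in a pilot. Flushed ports may deliver more copper and silver into the bottle, which your neutraliser and same-day processing address. The tenfold dilution gives reasonable cover against saturated trays.

The groups will also differ in how long their water has stood. That is part of the treatment, but a sample taken just after flushing would mostly measure loop water. Your plan leaves this timing open, and it needs fixing if the result is to describe the outlets.

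The harder issue is what both arms count. Legiolert scores browning or turbidity in a selective medium, and some other water bacteria, including Pseudomonas, can produce a positive well. Specificity is usually good, but you will repeatedly sample one community, so a single cross-reacting resident could affect the whole series. Flushing could well change its abundance too, creating or hiding an apparent Legionella effect. Blanks contain no such organisms, the reference strain shows only that Legionella grows, and two scorers would agree on the same false positive. Dilution need not expose it either. Once the trays are autoclaved, photographs cannot establish what grew.

Run it with two changes. Before autoclaving, subculture up to five randomly chosen positive wells per port and tank, at baseline and monthly, on BCYE with and without cysteine, confirm L. pneumophila by latex or PCR, and adjust counts accordingly. Also specify fixed-volume first-draw samples immediately before scheduled flushing. False positives are only a risk here, but I am confident your present controls would miss them.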